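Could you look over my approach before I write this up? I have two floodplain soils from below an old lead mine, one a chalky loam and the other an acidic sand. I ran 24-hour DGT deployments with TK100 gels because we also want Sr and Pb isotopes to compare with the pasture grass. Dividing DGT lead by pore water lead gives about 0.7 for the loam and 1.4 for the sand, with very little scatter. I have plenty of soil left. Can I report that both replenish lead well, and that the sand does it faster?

Please hold both claims until you have measured lead with Chelex. Your ratio describes natural resupply only if the device does nothing but withdraw metal. TK100 releases protons during uptake, and these probably strip lead from nearby particles. That can raise the ratio roughly three- to tenfold, so even your ranking could be wrong. Here is what I would do.

1. Split each soil and run Chelex and TK100 devices in parallel for 24 hours, with identical wetting and temperature. Collect pore water from the same batches.

2. Convert each eluate concentration, ce, to bound mass with M = ce(Vlayer + Veluate)/fe. The volumes are those of the binding gel and eluate, and fe must be the recovery for that resin and the fraction you analysed.

3. Work out cDGT = MΔg/(DAt) from the diffusion layer thickness, diffusion coefficient, window area and deployment time. Divide by pore water lead to get R.

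4. Wherever TK100 is clearly higher, report resupply from Chelex. An R around 0.2 would mean that the solids replenish lead poorly. Your 1.4 already points to mobilization, provided you can exclude measurement error. Your 0.7 may be inflated too, since neither being below 1 nor having chalk in the soil rules that out.

5. If you cannot repeat the work, present both figures as upper bounds. Don't divide them by a common factor, because the sand probably has the greater excess.

6. Measure pH at the sampler face and in the bulk soil, and titrate each soil with acid to find its buffering. Acidification at the interface is still an inference, and this would test it.

Keep TK100 for strontium, which Chelex retains poorly, particularly in chalky soil. Use it to predict the grass's Sr isotope ratio, but not its Sr content. Your Pb isotope ratios should also be usable, although you should confirm that the resins agree if the mine lead is mixed with other sources.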